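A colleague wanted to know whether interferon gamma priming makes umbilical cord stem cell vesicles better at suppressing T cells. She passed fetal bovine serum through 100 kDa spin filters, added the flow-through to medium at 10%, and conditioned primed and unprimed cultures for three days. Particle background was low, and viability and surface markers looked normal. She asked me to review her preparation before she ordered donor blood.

I would revisit the serum before ordering blood. Those filters hold back most serum protein, including growth factors. Even at 10% serum, cord cells can divide more slowly and lose immunomodulatory strength within two days while passing both of her checks. She could be measuring how deprived cells respond to priming.

She should deplete with polyethylene glycol (PEG), which clears about as many particles and leaves roughly four times the protein. Mix 10 mL of sterile 50% w/v PEG 6000 into 40 mL of serum, hold overnight at 4°C, and spin at 1,500 × g for 30 minutes. Sterile-filter the supernatant and use it at 5%.

Support for this recipe is limited to adipose cells, so she should first count her cells over three days against untreated serum, remembering that her medium equals 4% original serum. If growth holds, she can repeat the collection. The T-cell assay should include identically processed cell-free medium and a PEG-only control, since the effects of leftover PEG on vesicles are untested.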